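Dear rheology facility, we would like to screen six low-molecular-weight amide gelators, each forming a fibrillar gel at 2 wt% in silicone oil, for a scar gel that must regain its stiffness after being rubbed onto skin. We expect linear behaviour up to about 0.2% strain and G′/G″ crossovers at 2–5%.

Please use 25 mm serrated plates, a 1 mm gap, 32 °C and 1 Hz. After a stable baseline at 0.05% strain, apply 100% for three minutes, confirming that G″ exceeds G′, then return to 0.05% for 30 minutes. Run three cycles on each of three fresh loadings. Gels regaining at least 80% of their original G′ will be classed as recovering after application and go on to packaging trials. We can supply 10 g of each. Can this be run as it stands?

Each loading takes about 0.5 mL, so 10 g is plenty. The 0.05% probe is within the expected linear range, and 32 °C suits skin. Silicone oil should not evaporate appreciably unless it is a volatile grade, and it competes little for the amides' hydrogen bonds. It can lubricate the wall, but the serrations address that. Fresh loadings cover variation in mounting damage.

Is 100% strain enough? It is 20 to 50 times the expected crossover, so I expect G″ to exceed G′. But that establishes yielding, and the classification is about recovery after rubbing. At this gap, the plate rim moves just 1 mm each way and always returns, with a peak shear rate of about 6 per second. Assuming a finger moves at 5 cm/s over a 0.1 mm film, rubbing gives about 500 per second and hundreds of strain units in one stroke.

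Does that difference matter for these materials? A small reversing displacement can loosen junctions while leaving fibres and clusters beside their old neighbours, ready to reconnect. Sustained flow can break, align and separate them, and fibres that formed on cooling may regrow very slowly at 32 °C. A gel could therefore pass this test and stay soft after application. I cannot say that any of these six will, but repeating the same oscillation would not reveal it, and the ranking could change too.

I am confident the protocol is runnable, but it would not by itself justify selection for packaging. I would keep the baseline, 30 minute recovery, cycles and replication, and replace the 100% step with continuous rotation, provisionally 500 per second for 30 seconds, applying the 80% criterion to recovery from that. Because expelled sample would mimic poor recovery, I would first watch the edge on one spare loading of each gel and, if necessary, lower the rate for all six to the highest that keeps the gap filled.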